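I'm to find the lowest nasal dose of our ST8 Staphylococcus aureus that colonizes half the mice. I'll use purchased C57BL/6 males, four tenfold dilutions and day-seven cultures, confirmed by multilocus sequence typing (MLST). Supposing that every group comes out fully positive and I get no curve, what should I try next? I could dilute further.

My positives all hang on one identifier, whose exclusivity I haven't tested in these animals. Shared identifiers add strangers to the tally. I remember the worm promoter that is neuronal in youth but also intestinal in old age, confusing the source of lifespan effects. Here the strangers would be resident bacteria, positive at any dilution, and I'd put the required dose far too low.

Purchased mice can carry their own ST8 and yield only that, so complete success could be complete failure. Before diluting, I'll spa-type several colonies per mouse against the stock, checking matches by genome comparison if I have no baseline. For each new shipment, I'll culture noses and feces first, exclude cages with carriers, and cage sham controls apart.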